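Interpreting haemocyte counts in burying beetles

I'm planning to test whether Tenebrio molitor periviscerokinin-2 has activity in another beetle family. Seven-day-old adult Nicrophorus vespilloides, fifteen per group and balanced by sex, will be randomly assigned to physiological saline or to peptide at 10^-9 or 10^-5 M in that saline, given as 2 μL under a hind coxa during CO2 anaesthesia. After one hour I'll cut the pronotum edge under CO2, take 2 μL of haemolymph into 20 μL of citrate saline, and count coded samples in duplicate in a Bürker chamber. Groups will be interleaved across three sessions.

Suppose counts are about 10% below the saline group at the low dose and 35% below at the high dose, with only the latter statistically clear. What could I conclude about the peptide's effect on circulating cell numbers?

Let's begin with what the chamber gives us, which is cells per microlitre of haemolymph. That can fall because cells leave circulation or because fluid is added. Periviscerokinins belong to the CAPA family, which regulates insect water balance, so dilution deserves a look. To lower counts by 35%, we would need haemolymph volume to be 1/0.65 times that of controls, or about 54% greater, within one hour. Both groups receive the same 2 μL, and altered excretion is unlikely to produce such a large difference so quickly. Fluid movement could contribute a few percent, but it is a poor explanation for the high-dose result.

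Next we have the injection wound, the CO2 and clotting during collection, all of which can change counts. The saline animals go through the same steps, the groups are interleaved, and citrate limits clumping after sampling. For a counting artefact, we would need about a third of the cells to be lost selectively from peptide samples after collection. Clumping on that scale would probably be apparent in the chamber, and nothing here suggests it.

Is an hour long enough for a real change? Haemocytes can attach to tissues or aggregate within minutes, so it is. That makes altered adhesion or sequestration more plausible than reduced cell production, although counts alone cannot distinguish these from cell death.

We can conclude that injecting 10^-5 M Tenebrio periviscerokinin-2 lowers the circulating haemocyte concentration in N. vespilloides by about 35% at one hour, which supports biological activity in another beetle family. The 10% fall at 10^-9 M is compatible with dose dependence, but establishes neither an effect nor its absence at that dose. We should report these as injected concentrations, since the haemolymph dilutes them, and leave open whether the peptide acts directly on haemocytes or whether the beetle's own peptide normally does this job.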